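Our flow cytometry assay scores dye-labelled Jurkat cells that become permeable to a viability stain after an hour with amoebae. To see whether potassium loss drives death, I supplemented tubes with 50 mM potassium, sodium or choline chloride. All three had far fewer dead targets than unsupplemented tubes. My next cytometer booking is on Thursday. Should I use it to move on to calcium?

Spend Thursday on lower doses. Sodium and choline can be protective themselves, so your tubes may all sit near the assay's floor, where a potassium advantage is invisible. Halve each salt repeatedly from 50 to roughly 1.5 mM, and include a potassium sulfate series matched for potassium. Correct dead fractions using amoeba-free tubes at each dose, scale to unsupplemented killing, and fit half-inhibitory concentrations with confidence intervals. The evidence for selectivity is a reliable shift of both control curves toward higher concentrations while the two potassium curves stay together.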